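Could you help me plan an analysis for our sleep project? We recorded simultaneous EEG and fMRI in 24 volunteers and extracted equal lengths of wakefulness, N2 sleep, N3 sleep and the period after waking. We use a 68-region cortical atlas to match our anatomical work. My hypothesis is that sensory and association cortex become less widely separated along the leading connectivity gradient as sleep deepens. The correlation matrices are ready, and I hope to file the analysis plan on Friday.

Put a wide spread of kernels and densities into Friday's plan. The standard recipe, normalized angle at 10% density, can miss changes in gradient range with a coarse atlas. You would retain only about seven connections per region, and even regions sharing none would receive an affinity of 0.5. That may wash out differences between stages, though the mechanism has not been tested.

1. Name cosine at 10% density as primary. List normalized angle at 10%, 50% and 90% as required companions, entering sparsity 0.9, 0.5 and 0.1 in BrainSpace. Add cosine at the higher densities, although it may bring no further gain.

2. Fix alpha at 0.5. Sweeping it offers little reassurance, because results tend to move far more with kernel and density.

3. Before comparing stages, confirm that each affinity graph forms one connected component. Look for eigenvalues close to one too, since λ/(1−λ) scaling turns them into huge ranges. If graphs fragment, increase density for the entire dataset.

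4. Run the diffusion embedding and subtract the smallest first-gradient score from the largest. Compare each volunteer's sleep and waking values only under matching settings.

5. For every variant, report the mean paired difference divided by the standard deviation of those differences, with a confidence interval. Keep your primary analysis even if another gives a better p-value. A null from the standard recipe does not show that sleep leaves the range intact.

6. Look for a common direction across variants, and use the period after waking to test for reversal.

7. As secondary outcomes, measure the second gradient's range and the summed squared distance of regions from their centroid in three-gradient space.

This advice draws on limited evidence from macaque anaesthesia. Cosine has not been established as best for human sleep, so give real weight to the checks in step 6.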